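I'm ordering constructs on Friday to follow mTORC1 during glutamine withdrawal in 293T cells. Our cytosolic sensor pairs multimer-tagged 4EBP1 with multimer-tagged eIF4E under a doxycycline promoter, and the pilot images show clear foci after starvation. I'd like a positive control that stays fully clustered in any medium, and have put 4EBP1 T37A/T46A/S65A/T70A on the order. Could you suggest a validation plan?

Order a 4EBP1 with every serine and threonine replaced by alanine, including your four. With only those four changed, this kind of sensor can still gain foci as mTORC1 activity falls, leaving your fed control short of maximum. The responsible sites are unmapped, so adding one guess such as S83A is unreliable. Replacing the RAIP motif, residues 13–16, with alanines also gives constitutive foci, though it is less well characterized.

Add Y54A/L59A to reveal binding-independent aggregation. Also add a version that retains the four major sites but loses the other serines and threonines, which should respond like wild type.

Treat each with vehicle or 50 nM Torin1 for about 12 hours, first adjusting dose and time on wild type because 293T cells are less sensitive than U2OS. Titrate doxycycline and, within matched fluorescence bins, score the percentage of cells exceeding ten foci, using about 50 cells in each of three replicates. Your positive control must score equally high under both treatments.

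Findings elsewhere are mixed, so include your original mutant and measure its response yourself.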